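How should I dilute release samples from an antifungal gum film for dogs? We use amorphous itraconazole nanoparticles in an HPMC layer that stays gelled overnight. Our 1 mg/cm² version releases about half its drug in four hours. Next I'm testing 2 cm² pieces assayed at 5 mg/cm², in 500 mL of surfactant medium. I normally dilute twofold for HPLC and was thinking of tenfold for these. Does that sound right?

Run the first samples with as little dilution as your method allows. They could be weaker than your old ones.

Concentration is payload × area × fraction released ÷ volume. Your old film gives 2 µg/mL at that area and volume. For the new one, allow for just a few percent release. Assuming 3% gives 0.6 µg/mL, or 0.06 after tenfold dilution, and early samples will be lower still. Extend your standards downward.

More loading can mean less total drug out. The likely reason is that amorphous particles dissolve faster than drug can leave a lasting gel, so it precipitates there, despite HPMC's reputation for inhibiting crystallization. Support for this is limited and may not carry over to itraconazole. Run the old film alongside, compare mass per area, and confirm that your medium dissolves the full 20 µg/mL.

If delivery drops, replace the HPMC with something that disintegrates sooner, such as hydroxypropyl starch, then recheck uniformity and storage crystallinity. Don't expect a rescue from another plasticizer or from additives that improved the weaker film.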